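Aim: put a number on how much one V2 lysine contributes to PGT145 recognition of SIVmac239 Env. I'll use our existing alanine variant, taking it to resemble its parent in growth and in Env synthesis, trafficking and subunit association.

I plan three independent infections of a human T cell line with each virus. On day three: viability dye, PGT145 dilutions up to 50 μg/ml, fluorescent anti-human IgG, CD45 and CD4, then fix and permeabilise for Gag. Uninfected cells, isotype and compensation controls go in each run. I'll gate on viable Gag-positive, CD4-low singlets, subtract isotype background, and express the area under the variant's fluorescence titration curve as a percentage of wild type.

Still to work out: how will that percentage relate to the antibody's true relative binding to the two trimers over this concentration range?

The percentage should be a good approximation of PGT145's relative binding to the two trimers over this range, within the scatter of the three infections.

Background-subtracted fluorescence reflects the number of surface trimers multiplied by the fraction occupied by antibody. Could the variant stain differently just because it displays a different amount of Env? That would require a change in synthesis, transport, internalisation or gp120 shedding, which are the respects in which I'm taking it to match its parent. Similar growth and the Gag-positive, CD4-low gate also put the cells at comparable stages of infection. Trimer number therefore largely cancels in the ratio, as does the contribution of the shared secondary antibody, leaving occupancy.

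A result of 30%, for example, would mean that replacing the lysine removes about 70% of the binding integrated across the titration. That describes binding up to 50 μg/ml and is not a ratio of affinities. I'll integrate both curves on the same concentration axis and report the mean percentage with its spread.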